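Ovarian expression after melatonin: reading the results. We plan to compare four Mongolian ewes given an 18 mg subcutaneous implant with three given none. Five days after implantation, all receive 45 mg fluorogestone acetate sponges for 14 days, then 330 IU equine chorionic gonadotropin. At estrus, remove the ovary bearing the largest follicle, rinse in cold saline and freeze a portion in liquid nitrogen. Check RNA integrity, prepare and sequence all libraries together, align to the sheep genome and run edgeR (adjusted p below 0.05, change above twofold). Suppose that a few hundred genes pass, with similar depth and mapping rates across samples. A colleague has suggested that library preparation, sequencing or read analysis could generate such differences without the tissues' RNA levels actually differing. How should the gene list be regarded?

Regard the list as evidence of real differences in RNA abundance between the sampled tissues, and as a reasonable set of candidates for the ovarian response to melatonin. Library preparation, sequencing and read analysis are unlikely to have created it.

For processing to produce hundreds of differences above twofold, it would have to treat the four implanted ewes' samples consistently differently from the three controls. That can happen when groups are prepared in separate batches, when one group's RNA is degraded, or when its libraries sequence or align poorly. Here, RNA integrity is checked, all libraries are prepared and sequenced together, and depth and mapping rates are similar.

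The method does have biases, including those from transcript length, GC content and gaps in the sheep annotation. However, each gene is compared with itself across samples, so these largely cancel. edgeR normalises for library size and composition, and random technical noise becomes part of the variation between replicates against which differences are tested. For adequately expressed genes, that noise is usually far below twofold and smaller than the variation between animals. Remeasuring the same RNA by another method would be expected to give much the same result.

Report the genes with their fold changes and adjusted p values, state how many rise and fall, and proceed to pathway analysis using the genes detected in these ovaries as the background. Describe them as differentially expressed in bulk ovarian tissue at synchronised estrus in four implanted versus three untreated ewes. As with any bulk sample, abundance reflects both the cells in the piece and their expression. With seven animals, smaller effects will be missed and a few entries will be false discoveries, so the best genes for functional follow-up are those that are well expressed and change consistently across ewes.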